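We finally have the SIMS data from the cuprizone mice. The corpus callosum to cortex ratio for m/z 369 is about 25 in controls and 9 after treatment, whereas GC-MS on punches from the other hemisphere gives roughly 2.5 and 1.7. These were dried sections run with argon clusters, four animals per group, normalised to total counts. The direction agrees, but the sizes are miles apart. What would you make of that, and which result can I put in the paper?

Use the GC-MS for the size of the effect and SIMS for its location. The likeliest explanation is that SIMS exaggerates white matter contrast. Cholesterol migrates to the surface of dried sections, especially over myelin, and its ion yield depends on its surroundings. Demyelination changes both, so a fall of 64% against 32% is unsurprising. Argon clusters also give very little cholesterol signal from grey matter, which inflates the ratio.

Normalisation may add to the gap, since total counts vary with region and treatment. Recalculate from raw counts per pixel at equal dose, and check whether the cortical signal is barely above background, which would make the ratio unstable. GC-MS may also understate the contrast if the punches caught grey matter, as easily happens with mouse callosum.

If you can, reimage a spare section at the same dose with water clusters, which ionise grey matter cholesterol much better and seem less prone to matrix effects. To test for migration, depth profile both regions on a spare section. A ratio that falls steeply with dose indicates surface enrichment. Sections kept frozen throughout analysis are the better follow-up, although matrix effects will remain.

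In the paper, give GC-MS concentrations for each region and animal (n = 4 per group), because cuprizone also demyelinates cortex. State whether you saponified the extracts, since cholesteryl esters can accumulate in lesions and also yield m/z 369. Show the SIMS images on a common scale, labelled as relative ion intensity, and say that the methods agree in direction but differ in magnitude.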